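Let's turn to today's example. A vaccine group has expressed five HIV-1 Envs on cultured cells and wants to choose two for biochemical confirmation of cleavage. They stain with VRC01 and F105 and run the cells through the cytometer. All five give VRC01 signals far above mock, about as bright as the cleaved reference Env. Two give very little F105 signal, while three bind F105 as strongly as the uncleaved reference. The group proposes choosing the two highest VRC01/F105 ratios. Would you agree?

You should. That ratio misleads when a shielded CD4 binding site leaves both antibodies near background, making a cleaved Env look like a failure. In that case you would need a separate expression marker and PGT151. Here, though, VRC01 stains every candidate brightly, so the protein is present and the site is accessible.

Go ahead and subtract mock, divide VRC01 by F105, and compare with the references. The three that bind F105 strongly are uncleaved or open. Send the other two for the planned blot, where you hope to see mostly gp120.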